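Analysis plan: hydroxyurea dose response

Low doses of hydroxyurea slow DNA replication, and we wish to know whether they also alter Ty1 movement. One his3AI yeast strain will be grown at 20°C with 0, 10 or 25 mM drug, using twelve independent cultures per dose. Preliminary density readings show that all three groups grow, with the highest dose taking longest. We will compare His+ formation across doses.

Each dose will have its own collection time. Cells raised at 30°C will be seeded at 5,000 per mL and collected in mid-exponential phase, at a target of 10⁷ per mL. We will forecast this point as lag + g × doubling time, where g = log2(final/initial viable density), or about eleven. Once a cell count confirms the density, samples will go directly onto rich and histidine-free agar.

There will be no drug-free recovery culture, because His+ cells become proportionally rarer with each round of regrowth. We also reject a shared late endpoint. Earlier events are not faithfully preserved in the frequency, and controls entering stationary phase could show an apparent rate roughly six times lower, making the drug seem stimulatory.

We will tabulate dilution-corrected frequencies, apparent fluctuation rates, phase and doublings by dose. Whether hydroxyurea changes the loss is uncertain. Any dose effect will therefore be retested at a second density, and spare cells will be regrown at 30°C to compare retention, w = (frequency after/frequency before)^(1/regrowth doublings).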